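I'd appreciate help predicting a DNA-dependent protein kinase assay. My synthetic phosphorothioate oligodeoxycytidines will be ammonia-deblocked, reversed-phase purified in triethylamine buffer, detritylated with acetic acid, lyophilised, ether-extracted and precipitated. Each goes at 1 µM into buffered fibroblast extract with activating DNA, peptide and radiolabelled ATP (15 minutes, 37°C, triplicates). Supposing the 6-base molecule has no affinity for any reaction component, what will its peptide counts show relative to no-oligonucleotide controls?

The kinase assembles with Ku on the ends of the activating DNA and transfers labelled phosphate from ATP to the peptide. To lower the counts, an oligonucleotide must interfere with something in that process, typically by competing for DNA-binding sites. A 6-mer that binds nothing cannot do so.

Might something carried over from its preparation inhibit instead? Ammonia, triethylamine, acetic acid and ether are volatile, and chromatography, extraction and precipitation remove protecting groups and most salts. Even if all five backbone charges retained triethylammonium counterions, 1 µM oligonucleotide would bring in only 5 µM. A further hundredfold excess would be just 0.5 mM, whereas such simple salts would generally need to reach roughly tens of millimolar to disturb a buffered kinase reaction. Carryover is too small to matter.

Expect peptide counts at about 100% of the no-oligonucleotide controls, within the scatter of your triplicates. That also makes the 6-mer a useful negative control for any longer molecules prepared by the same route.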